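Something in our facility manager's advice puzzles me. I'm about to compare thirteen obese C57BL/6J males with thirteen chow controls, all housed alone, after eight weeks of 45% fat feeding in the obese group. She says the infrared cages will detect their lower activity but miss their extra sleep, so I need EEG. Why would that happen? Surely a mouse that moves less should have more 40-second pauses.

She is right about what happens, but the cause is unsettled. In mice like yours, counts fall in the dark phase, yet pause scoring fails to recover the daily hour or two of extra sleep known from EEG. Trying 20, 30 or 50 seconds does not help. Fewer counts need not mean more long pauses, since a mouse can simply move less within its active spells.

There are three candidate explanations. A wider mouse may break beams with slighter movements. Diet may alter sleep independently of activity. Or the sparse cages may themselves change sleep so that no excess remains, a possibility because the EEG benchmark comes from different animals.

You needn't choose among them, as EEG measures sleep correctly in all three cases. Once your mice have had a week to get used to single housing, gather 72 hours of 10-second beam counts and report locomotion per two hours, phase and day. Then take your sleep comparison from EEG/EMG, with both groups of thirteen housed the same way.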